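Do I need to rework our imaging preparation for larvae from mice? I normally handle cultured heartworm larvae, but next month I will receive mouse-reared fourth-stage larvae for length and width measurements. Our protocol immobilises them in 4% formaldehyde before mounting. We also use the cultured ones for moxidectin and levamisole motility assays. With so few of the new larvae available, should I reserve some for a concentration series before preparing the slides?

No, your usual preparation will do. A wide series is needed when you transfer anthelmintic doses from cultured to host-reared larvae, since those from mice are far harder to paralyse with levamisole or moxidectin, by over a hundredfold for the latter. You are immobilising yours with formaldehyde, which cross-links proteins and does not depend on sensitivity to either drug. A titration would only use up specimens that you could have measured. Fix the whole batch in 4% formaldehyde, then mount and image them as you always do.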